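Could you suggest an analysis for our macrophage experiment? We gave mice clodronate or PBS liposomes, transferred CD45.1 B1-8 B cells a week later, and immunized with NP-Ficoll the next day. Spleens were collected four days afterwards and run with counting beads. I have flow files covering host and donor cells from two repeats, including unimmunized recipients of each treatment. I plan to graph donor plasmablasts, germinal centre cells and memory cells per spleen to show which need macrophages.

Plot total lymphocytes and B cells per spleen first. Clodronate can profoundly shrink the B cell pool despite an eight-day wait, making general loss look like failed priming of every subset.

If the pool is smaller, report that separately and make your main readout 100 × donor subset events ÷ total B cell events in the same spleen. Keep CD138-positive, CD19-low plasmablasts in the gate. Use host B cells as the denominator if donors are abundant.

Because transfer followed depletion, check your unimmunized recipients. Matching donor frequencies across treatments support normalization. Matching donor counts despite host loss mean you should keep counts, since normalization would inflate the treated response. If neither matches, divide responding counts by that treatment's mean unimmunized donor count.

Compare log-transformed values with repeat as a blocking factor. A subset that falls both after normalization and as a share of donor cells supports a selective effect.

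Evidence for this shrinkage is limited and laboratories report mixed results, so let your own totals decide.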